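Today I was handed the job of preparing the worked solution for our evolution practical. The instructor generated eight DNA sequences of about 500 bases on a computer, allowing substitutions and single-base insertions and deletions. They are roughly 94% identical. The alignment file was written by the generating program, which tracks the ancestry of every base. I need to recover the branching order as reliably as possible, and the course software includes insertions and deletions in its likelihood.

A column-by-column indel model assumes that the bases in each column descend from one ancestral base. I would worry if ClustalW had built this file, because it merges unrelated positions even in very similar sequences, which can make gaps as missing data the slightly better choice for topology. These columns, however, come straight from the recorded ancestry, so they are correct. Each indel also covers one base, as the model expects. The gaps are therefore sound evidence. I will keep the alignment as supplied, run the course software with indels included, and report its tree.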